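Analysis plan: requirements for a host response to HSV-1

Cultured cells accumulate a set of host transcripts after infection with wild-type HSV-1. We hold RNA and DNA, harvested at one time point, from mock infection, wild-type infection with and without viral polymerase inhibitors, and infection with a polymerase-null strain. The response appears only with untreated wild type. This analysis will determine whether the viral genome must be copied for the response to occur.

The usual analysis would take agreement between the drugs and the null strain as proof of dependence. However, all these blocks leave fewer templates and therefore much less viral RNA. A response to the amount of viral expression would disappear under each of them. We will proceed as follows.

1. We will repeat the infections with an existing ICP4 mutant, which cannot replicate but overproduces immediate-early transcripts. This is the primary comparison. A strain lacking all immediate-early expression will test entry alone, and single ICP0, ICP22, and ICP27 mutants will test those regulators.

2. Every condition will be assayed for genome amplification, viral gene classes, and the response. Any tRNA precursors will be scored apart from the stable mature forms.

3. Equal masses of total RNA, including drug-treated samples, will receive spike-ins before ribosomal depletion, and we will verify steady rRNA. Viral abundance will be viral reads divided by spike-in reads, times one million. Library size is unsuitable because host shutoff varies by strain.

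4. We will tabulate the processes each infection completes. Induction by one verified nonreplicating strain will rule out a strict requirement. If none induces, we will report dependence as plausible but confounded, unless some reach the viral RNA levels of inducing infections.

5. Transcripts higher in all inducing infections than in the polymerase null will be tested using existing deletion mutants and their parents. Nonsense mutants are excluded because they retain the RNA. If no candidate is needed and induction follows total viral RNA, amount will be our working hypothesis.

6. The decisive strain will be checked by genome qPCR and a second response assay.

Any link to amount will be reported as correlational, with no threshold claimed. Redundant products, a mutant-specific route, and a contribution from replication in normal infection will remain possible.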